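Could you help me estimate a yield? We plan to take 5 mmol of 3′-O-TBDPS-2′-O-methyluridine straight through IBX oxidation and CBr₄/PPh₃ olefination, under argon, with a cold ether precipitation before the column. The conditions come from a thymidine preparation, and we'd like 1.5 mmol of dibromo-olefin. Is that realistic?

Your estimate would rest on a related molecule, at a stage where an unstable group shares a skeleton with an exposed one. Yields transfer badly there, since a modest substitution can alter the folding and open an internal reaction. In your case the 2′-O-methyl may bring the aldehyde up against the uracil. Although that mechanism is only proposed, you should expect very little olefin, far short of your target, and a polar product that heating won't rescue.

What works is benzoylating N3 before oxidation. Your 5′-hydroxyl is free and would be esterified, so dimethoxytritylate it first. Then use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours, and detritylate. Oxidation and olefination should now give 50–55%, or about 35% from the trityl ether. You'll need about 4.3 mmol of that ether, so bring up extra to cover tritylation and a pilot.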